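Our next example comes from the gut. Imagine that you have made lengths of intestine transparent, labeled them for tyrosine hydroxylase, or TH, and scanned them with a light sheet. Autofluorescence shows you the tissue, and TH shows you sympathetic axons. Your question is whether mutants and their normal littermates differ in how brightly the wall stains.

Most of you would pick an untorn stretch and draw around its autofluorescence. But the outer muscle can slip off like a sleeve, myenteric plexus and all. Your eyes may miss it, and micrographs barely show it. So build a 3D surface first, turn it over, and find where the muscle breaks off. Measure only where both plexuses, myenteric and submucosal, are whole. And switch TH on as you draw. Otherwise, brilliant bundles entering from the mesentery can stay inside your outline and raise the average. Follow them inward and cut them away.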